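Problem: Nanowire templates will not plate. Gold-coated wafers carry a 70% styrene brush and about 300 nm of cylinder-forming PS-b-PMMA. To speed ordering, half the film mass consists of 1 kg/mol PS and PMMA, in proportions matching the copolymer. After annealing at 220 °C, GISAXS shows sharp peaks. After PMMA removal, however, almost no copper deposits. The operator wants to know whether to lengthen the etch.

Blaming the etch assumes that the cylinders reach the electrode, when they probably lie parallel to it. The rule that 70% styrene gives vertical cylinders comes from neat copolymers. Abundant short chains are thought to accumulate at the wall, favoring horizontal cylinders because the PS matrix and its homopolymer can then cover the brush. Faster ordering does nothing in itself to stand domains upright.

Check an unetched film first. Collect GISAXS from blends starting at low homopolymer content, and follow the primary peak q* as loading rises. Do not simply assign q* to the strongest reflection. A dominant in-plane peak near (√3/2)q* indicates horizontal cylinders. It raises the apparent period by about 15%, which can pass for swelling.

Next, examine a cross section down to the gold. Hexagonal dots on top are insufficient, since PS-rich blends can form spheres.

If the cylinders are horizontal, revise the blend or brush and measure orientation again before plating. Support for this behavior is limited to one copolymer, brush and thickness, so your own electrodes need this direct check.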